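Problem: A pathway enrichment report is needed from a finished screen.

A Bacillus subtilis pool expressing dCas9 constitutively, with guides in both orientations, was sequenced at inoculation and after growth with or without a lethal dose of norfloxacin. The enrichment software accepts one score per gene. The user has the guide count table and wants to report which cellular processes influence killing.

Cause for care: Exporting only strong guides, those pairing with the coding strand, leaves out much of the ribosome because these strains disappear even without drug. Averaging all guides mixes their noisy counts with real signal. Either export can make translation look irrelevant.

Remedy: Recover those genes through their template-strand guides, which act as mild alleles of dosage-sensitive targets.

1. Convert counts to frequencies and calculate log2(stressed/untreated).
2. Use the coding-strand mean when at least two such guides have untreated counts high enough for replicates to agree.
3. For essential genes that lost those guides, use the template-strand mean and flag it.
4. Calculate Z = (gene mean − null mean)/null standard deviation, taking only non-targeting or neutral intergenic guides as the null.
5. Run enrichment separately for the two score types, and plot all template-strand guides by pathway.

Verification: Look for a collective positive ribosomal shift, since reduced translation tends to protect against killing. Report flat weak-guide scores as unresolved. Before calling a pathway protective, count surviving colonies, because extra doublings in the untreated culture can make slow growers look enriched.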